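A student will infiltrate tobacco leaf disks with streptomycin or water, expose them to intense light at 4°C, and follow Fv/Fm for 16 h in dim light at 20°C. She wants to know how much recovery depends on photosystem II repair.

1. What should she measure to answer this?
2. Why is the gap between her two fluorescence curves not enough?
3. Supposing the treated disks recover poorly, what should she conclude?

1. Measure the de-epoxidation state by HPLC alongside Fv/Fm in both groups, before exposure, at its end and during recovery. It equals 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A antheraxanthin and V violaxanthin.

2. Besides blocking repair, streptomycin largely stops zeaxanthin epoxidation in detached tobacco leaves after severe light stress in the cold. Fluorescence alone cannot separate these effects.

3. She should expect de-epoxidation to stay higher with the drug. If it does, she should report the poor recovery as blocked repair confounded by retained zeaxanthin.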